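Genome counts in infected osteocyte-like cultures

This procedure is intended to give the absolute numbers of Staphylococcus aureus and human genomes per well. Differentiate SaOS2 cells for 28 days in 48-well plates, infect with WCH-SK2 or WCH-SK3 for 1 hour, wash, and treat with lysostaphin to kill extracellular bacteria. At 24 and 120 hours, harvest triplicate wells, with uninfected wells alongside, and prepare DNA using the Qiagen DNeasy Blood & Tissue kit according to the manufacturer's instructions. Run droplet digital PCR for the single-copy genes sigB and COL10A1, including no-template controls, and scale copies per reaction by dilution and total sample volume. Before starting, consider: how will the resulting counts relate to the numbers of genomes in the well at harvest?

Let's follow a genome from the well to a droplet. Digital PCR counts the amplifiable copies that reach the reaction, and our volume correction takes us back to the eluate. To get back to the well, we must assume that lysis, column binding and elution recovered everything. Neither uninfected wells nor no-template controls test that.

What are we extracting? After 28 days of differentiation, SaOS2 cells sit in a dense, mineralised collagen matrix. Incompletely digested material can trap DNA and obstruct the column, and calcium phosphate itself binds DNA. We would need recovery around 90% to call the counts approximately absolute, and severalfold losses are plausible here.

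Could we cancel that loss by dividing sigB by COL10A1? Only if both genomes were recovered equally. Human membranes dissolve readily, whereas staphylococcal peptidoglycan resists detergent and proteinase K, and responds poorly even to the lysozyme in the kit's Gram-positive pretreatment. Our earlier lysostaphin acted outside the cells, so it did not open the bacteria we want to count. If, for illustration, we recovered 30% of human DNA and 3% of bacterial DNA, the ratio would be tenfold low. Wall changes during intracellular persistence could also make that bias differ between strains and times, even with tight triplicates.

So we should expect both counts to underestimate the genomes present, probably much more severely for S. aureus, by factors we cannot know without measuring recovery. We should compare the kit on parallel wells with whole-well direct lysis that avoids a column, including lysostaphin or bead beating and checking PCR inhibition by dilution. Known numbers of intact bacteria added to uninfected mineralised wells, together with nuclear counts for the host, give us benchmarks. A purified DNA spike would miss the lysis failure. Until then, we should report recovered copies per well.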